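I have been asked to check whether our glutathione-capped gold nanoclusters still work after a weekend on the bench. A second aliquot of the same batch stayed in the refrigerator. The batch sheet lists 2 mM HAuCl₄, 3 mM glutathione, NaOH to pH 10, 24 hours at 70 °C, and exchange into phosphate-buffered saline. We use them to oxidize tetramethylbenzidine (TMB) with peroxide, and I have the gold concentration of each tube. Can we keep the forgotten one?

Before I trust the cold aliquot as a reference, I should consider how it was made. These clusters miss most of their attainable peroxidase-like activity when grown at the mixture's natural pH of about 2. Growth at pH 10 makes them roughly 30 times faster, with little difference in size or ligand content. Our sheet shows that the mixture was brought to pH 10 before heating, so that problem is absent. I have no reason to remake anything, and an ordinary rate comparison will answer the question.

I will dilute both aliquots to equal gold concentration and run replicate wells in TMB with 1 M hydrogen peroxide at about pH 3. The readout stays acidic because activity falls at neutral pH. For each well, I will fit the initial linear slope of absorbance at 652 nm and subtract the slope of a cluster-free blank. If the traces bend early, I will dilute both samples further.

If the rates agree within our usual scatter, I will keep the bench tube. If it is clearly slower, we will use the refrigerated one.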